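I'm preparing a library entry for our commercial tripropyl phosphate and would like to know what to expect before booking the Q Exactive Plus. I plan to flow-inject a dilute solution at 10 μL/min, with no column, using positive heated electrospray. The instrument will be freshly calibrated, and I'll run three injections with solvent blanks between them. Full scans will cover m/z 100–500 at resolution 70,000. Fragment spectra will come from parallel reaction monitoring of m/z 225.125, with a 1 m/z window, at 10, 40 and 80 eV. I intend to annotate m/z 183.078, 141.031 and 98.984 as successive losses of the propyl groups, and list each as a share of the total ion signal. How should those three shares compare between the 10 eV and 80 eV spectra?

The shares of 183.078 and 141.031 should be much higher at 10 eV and fall to almost nothing at 80 eV, where 98.984 should dominate.

Each step sheds neutral propene, 42.047 Da, ending at protonated phosphoric acid. These eliminations are easy, so even at 10 eV I'd expect all three fragments alongside some surviving precursor, and 98.984 may already be sizeable. By 40 eV the sequence should be largely complete. At 80 eV a little 98.984 may lose water to give 80.974. The exact percentages will depend on your instrument.

Could 183.078 be triethyl phosphate instead? Its protonated form has the same formula, so resolution wouldn't distinguish them in the full scan. But your fragment spectra come from isolating about 224.6–225.6 before collision, and a contaminant at 183 is some 42 units outside that window. It won't contribute to those shares.

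Your annotations are sound, then, best labelled as losses of one, two and three propenes. Just make sure the fragment scan starts low enough, say at m/z 50, to record 98.984.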